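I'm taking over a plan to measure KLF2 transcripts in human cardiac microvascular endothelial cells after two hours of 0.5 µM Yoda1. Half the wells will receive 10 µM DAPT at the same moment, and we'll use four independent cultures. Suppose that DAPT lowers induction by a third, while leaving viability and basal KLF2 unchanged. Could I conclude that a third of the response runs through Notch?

Toxicity is the first objection I'd hear, but normal viability and basal expression would make it a poor explanation. The weaker point is that the whole claim rests on what one compound takes away. A compound that alters a second step leading to the measurement gives a combined effect, which is easily mistaken for that of the intended step. Enzymologists meet this with valinomycin, which should speed up a charge-moving enzyme by removing the voltage across a vesicle, but can also inhibit the enzyme and make it seem to move no charge.

My two effects would run in the same direction. Besides stopping Notch cleavage, this dose of DAPT can reduce Yoda1-evoked calcium entry by roughly 30%, although the evidence is slim and the mechanism unknown. A calcium-dependent gene could lose a third of its induction with no help from Notch, and unstimulated wells wouldn't reveal it.

So I could only call the response partly DAPT-sensitive. To go further, I'll load parallel wells with 2 µM fura-2-AM for an hour, wash for 30 minutes, record a 60-second baseline and compare integrated Yoda1 responses with and without inhibitor. I won't subtract the percentages, since transcription needn't track calcium linearly. I'll also test 5 µM GI254023X, which inhibits ADAM10, and implicate the pathway if it reduces both Notch1 cleavage and KLF2 induction while sparing calcium entry.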